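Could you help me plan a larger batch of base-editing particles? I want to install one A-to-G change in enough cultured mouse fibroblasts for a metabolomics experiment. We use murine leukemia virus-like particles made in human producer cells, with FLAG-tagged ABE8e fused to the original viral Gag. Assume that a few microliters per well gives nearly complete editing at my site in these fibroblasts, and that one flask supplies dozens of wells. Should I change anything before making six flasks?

Your existing construct is the right one to scale up.

The time to reconsider it would be when a Gag-fused editor performs poorly. In human producer cells, native Gag coding sequence can limit editor supply, and human-codon-optimizing that segment helps AncBE4max made in Gesicle 293T cells. You have nearly complete editing at a practical dose, however, so supply is not holding you back. Another construct would cost time with almost no editing left to gain.

Here is how I would proceed.

1. Prepare enough of your verified plasmids for the whole batch, and use the same producer line at a similar passage number.

2. Scale by adding flasks under your current conditions. For reference, a workable T75 recipe is 5 × 10^6 seeded cells with 400 ng VSV-G, 3,375 ng Gag-Pol helper, 1,125 ng fusion and 4,400 ng guide plasmid.

3. Harvest, clarify and concentrate on your usual schedule. Pool the material and freeze single-use aliquots so that every culture receives the same stock.

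4. If you keep batch records, measure editor by FLAG ELISA and capsid by p30 ELISA. These values give you a baseline for later runs.

5. Thaw one aliquot and run a short dilution series on the fibroblasts, with untreated cells and any remaining working stock as controls. Sequence the site and inspect neighboring adenines for unwanted changes.

6. Choose the lowest dose that gives nearly complete editing. Scale it by cell number, keeping cell density and particle concentration close to those in the small wells.

7. Confirm the genotype in a sample of each expanded culture before extracting metabolites.

If the new batch is unexpectedly weak, check p30 and the transfection first, since the construct already works at this site. Keep native Gag and make the six flasks.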